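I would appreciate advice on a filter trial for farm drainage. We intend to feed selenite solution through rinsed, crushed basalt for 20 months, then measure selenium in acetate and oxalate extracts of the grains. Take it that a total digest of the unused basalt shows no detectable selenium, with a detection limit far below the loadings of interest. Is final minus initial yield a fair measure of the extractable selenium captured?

An extract contains whatever the reagent dissolves from the original rock, together with whatever has accumulated since. For elements that basalt supplies, such as iron or magnesium, the original share can dwindle over long leaching, and subtracting the unused rock can then produce negative amounts.

Your selenium comes from the feed. The total digest shows that the rock has no meaningful stock of it, so no change in the grains can lower its baseline by an amount that matters. You can use the ordinary calculation.

1. Extract replicate samples of unused and used basalt in the same way, with reagent blanks.

2. Convert each blank-corrected concentration to selenium per gram, using the extract volume and dry rock mass.

3. Subtract the initial yield, which is effectively zero, and multiply by the dry mass of the bed.

4. Compare the result with selenium fed minus selenium drained, remembering that the reagents may not recover everything retained.

Use final minus initial as planned, and report it as captured selenium extractable by each reagent.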